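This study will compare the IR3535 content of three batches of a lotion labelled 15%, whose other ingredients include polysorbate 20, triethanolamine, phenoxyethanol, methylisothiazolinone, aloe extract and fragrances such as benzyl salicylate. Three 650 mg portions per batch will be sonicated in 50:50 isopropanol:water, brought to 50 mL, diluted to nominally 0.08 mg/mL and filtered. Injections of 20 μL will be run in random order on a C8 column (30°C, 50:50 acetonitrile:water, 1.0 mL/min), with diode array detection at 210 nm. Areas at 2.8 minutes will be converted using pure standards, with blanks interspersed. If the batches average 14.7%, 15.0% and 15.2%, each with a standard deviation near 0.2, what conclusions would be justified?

Each portion should contain about 97.5 mg of IR3535, giving 1.95 mg/mL before a roughly 24-fold dilution. The injected solution therefore contains only about 0.5 mg/mL of whole lotion.

The main concern is that many compounds absorb at 210 nm, and solvent blanks cannot reveal an ingredient hidden beneath the analyte peak. Methylisothiazolinone is present only in traces and, like triethanolamine and most aloe constituents, should elute near the solvent front. Benzyl salicylate is much more hydrophobic and should elute well after IR3535, while polysorbate absorbs weakly. Phenoxyethanol is the most credible interferent. At a typical 0.5–1%, complete overlap could add roughly one or two percentage points, which would matter. However, it is less hydrophobic and should elute earlier, and its aromatic band near 270 nm would expose any overlap in the diode array spectra already being collected. Substantial hidden interference is therefore unlikely. Matrix suppression is also implausible, because ultraviolet absorbances add at these dilutions and there is no ionisation step to disturb.

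The other risk is overinterpreting the ranking. With three portions and a standard deviation of 0.2, each mean has a 95% confidence interval of about ±0.5 percentage points. Analysis of variance gives F of about 4.8 on 2 and 6 degrees of freedom, or p of about 0.06, which is borderline evidence for a small difference.

The justified conclusion is that all three batches agree with the 15% label, at approximately 98%, 100% and 101% of the declared content, with repeatability near 1.3%. All would sit comfortably within a tolerance of 10% of label, for example. The data establish neither that the first batch is truly lower nor that the batches are identical, but any differences among these three are small.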